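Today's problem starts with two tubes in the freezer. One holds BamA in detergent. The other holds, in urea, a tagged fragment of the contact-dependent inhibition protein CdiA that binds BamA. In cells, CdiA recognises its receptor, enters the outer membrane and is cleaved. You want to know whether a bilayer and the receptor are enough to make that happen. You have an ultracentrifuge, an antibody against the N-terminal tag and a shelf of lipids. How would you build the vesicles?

Many of you will reach for E. coli polar extract, because it sounds native and BamA folds barrels in it. But ask what BamA is doing here. It seems to be a docking site, with CdiA inserting itself without the help of BamA's gate. The folding precedent therefore does not carry over, and you should expect no cleavage in extract, which also lacks the outer membrane's lipopolysaccharide.

Use DMPC, the saturated fourteen-carbon phosphatidylcholine. Its ten- and twelve-carbon relatives work less well. Longer or unsaturated PCs fail, as do short-chain PE and PG. DMPC is about as thick as the outer membrane, although that explanation is unproven.

Won't such a thin bilayer let CdiA in without a receptor? It does, but only a little. Reconstitute at about 600 lipids per BamA, make matching empty vesicles, and incubate 1 µM CdiA with 2.5 µM BamA at a steady 25 °C. After four hours, divide the cleaved band by the sum of both bands. Expect about a tenth without BamA and over two thirds with it.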